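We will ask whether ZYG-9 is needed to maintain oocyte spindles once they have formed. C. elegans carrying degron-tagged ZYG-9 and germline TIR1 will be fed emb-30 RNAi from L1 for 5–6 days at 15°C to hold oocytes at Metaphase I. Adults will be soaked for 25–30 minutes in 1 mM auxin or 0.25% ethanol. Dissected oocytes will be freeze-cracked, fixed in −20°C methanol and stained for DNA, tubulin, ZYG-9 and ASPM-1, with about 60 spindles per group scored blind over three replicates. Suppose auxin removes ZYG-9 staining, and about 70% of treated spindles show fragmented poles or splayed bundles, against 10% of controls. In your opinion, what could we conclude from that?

You could conclude that ZYG-9 is needed to maintain pole integrity and microtubule organisation in oocyte spindles that have already formed, at least during Metaphase I arrest.

The order of events supports this. Depleting EMB-30 blocks the anaphase-promoting complex, so oocytes build spindles with ZYG-9 present and then accumulate at metaphase. Auxin is added only afterwards, and the loss of staining confirms that the protein was depleted within the treatment period.

Since fixed samples do not show each spindle's history, it is reasonable to ask whether the abnormal ones assembled during the soak. However, each gonad arm matures roughly one oocyte every 20 minutes at best, so a 25–30 minute treatment adds only about one new spindle per arm to the arrested population already there. Degradation also takes up part of that time. These newcomers could contribute some defects, but are unlikely to explain a rise from 10% to 70% among the accumulated oocytes.

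Prolonged arrest can itself loosen spindles, but both groups share the RNAi, temperature, soaking and fixation, and the ethanol control covers the solvent. The 10% control rate measures that combined background. With about 60 spindles per group, the comparison is roughly 42 abnormal spindles against 6, far beyond plausible sampling variation if it holds across the three replicates. Blind scoring protects against bias in judging what counts as splayed.

The experiment does not distinguish an action at the poles from an effect on microtubule dynamics throughout the spindle, and your question does not require it to. You can report that acute removal of ZYG-9 destabilises established Metaphase I spindles, causing poles to fragment and bundles to splay.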